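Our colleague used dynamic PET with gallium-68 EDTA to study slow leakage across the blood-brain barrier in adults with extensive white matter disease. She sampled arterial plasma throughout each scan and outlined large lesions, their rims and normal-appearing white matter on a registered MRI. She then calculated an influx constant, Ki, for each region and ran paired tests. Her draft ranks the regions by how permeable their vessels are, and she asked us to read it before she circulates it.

Most people would start with those paired tests, and they do compare leakage per volume of tissue. However, in PET as in MRI, the Patlak slope for a slowly leaking tracer approximates permeability multiplied by vessel surface area. Her ranking could partly reflect how much vessel wall each region contains. We recommended five revisions.

1. Exclude cerebrospinal fluid from the masks, for example by dropping voxels with fluid probability above 0.05.
2. Refit each region's average curve, keeping both Ki and the intercept, which estimates fractional plasma volume (vp).
3. Compare both quantities across regions. Plot Ki against vp, looking for overlapping ranges and roughly straight, parallel trends. Labs disagree on whether lesions and rims have more or less plasma than normal white matter, so she must establish the direction herself.
4. Most importantly, fit `mmrm(Ki ~ region + vp + us(region | id), data = d)` in R, and fit it again without vp. Both models account for repeated measures within people.
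5. Present both sets of regional contrasts with confidence intervals, together with regional vp and its effect.

The conclusion also needs rewriting. An excess that survives adjustment suggests greater permeability, although it is not proof. An excess that disappears leaves the question open, because vp measures volume rather than surface. Lesions can have fewer, wider vessels that hold more plasma per unit of wall, so adjustment can conceal walls that really are leakier. Ranking permeability itself would require dividing Ki by a separate surface estimate.

As checks, she should split vp into each person's mean and the regional deviation from it, add age, sex and vascular risk factors, and compare lesions with normal tissue at a similar depth. An extended Tofts refit would help show whether the link between Ki and vp comes partly from fitting. The evidence for this approach is limited and comes from MRI, which makes these checks especially useful for her PET data.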